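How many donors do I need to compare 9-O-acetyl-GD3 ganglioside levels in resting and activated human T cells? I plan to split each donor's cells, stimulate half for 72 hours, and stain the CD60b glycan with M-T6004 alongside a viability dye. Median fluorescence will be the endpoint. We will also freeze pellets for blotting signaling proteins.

Most people would worry about baseline differences between donors, but your paired design handles those.

Before counting donors, notice that your endpoint names an entire molecule while your reagent recognizes just one end. Small features can stay detectable through rough handling, and people miss useful tests by assuming otherwise. In milk sequencing, ethanol preservation seems bound to expose bacterial DNA to the enzyme used to clear host DNA, yet enough can survive for sensitive detection, for reasons unknown.

Your easily dismissed test is a Western blot with a "lipid" antibody. If activation increases proteins that bind it, you could report a ganglioside rise that is inflated or nonexistent, however many donors you recruit.

In pre-B leukemia lysates, both M-T6004 and D1.1 detect many proteins, including bands near 100 kDa, containing sialylated nucleolin, and 75 kDa. The 9-O-acetyl sialic acid on proteins can come through SDS-PAGE and transfer. That doesn't establish the pattern in your T cells, but it means you shouldn't assume their staining is all lipid. Lyse a pilot pair in 1% Triton X-100 at pH 7.4 and probe adjacent strips with M-T6004, anti-nucleolin and secondary alone, including a reactive leukemia lysate. Then measure the ganglioside in a few donors by thin-layer immuno-overlay of alkali-free lipid extracts, and calculate your sample size from the spread of those paired differences.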